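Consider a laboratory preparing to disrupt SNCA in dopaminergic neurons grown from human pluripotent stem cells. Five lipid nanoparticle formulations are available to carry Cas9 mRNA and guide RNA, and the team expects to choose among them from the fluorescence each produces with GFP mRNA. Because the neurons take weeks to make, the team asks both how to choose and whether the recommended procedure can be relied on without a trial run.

The proposed screen measures a reporter, whereas the project depends on a change in DNA. In cultured human stem-cell-derived neurons, the two can rank formulations in opposite orders. One particle may give several times the fluorescence of another but less than half the editing, so keeping only the brightest risks discarding the most useful. Neither the cause nor the frequency of this reversal is established.

A sound selection has four steps. First, the GFP experiment is used to confirm delivery and detect visible toxicity, and the dimmer formulations are retained with the brightest. Second, each is loaded with Cas9 mRNA and the same chemically modified SNCA guide, mixed 1:1 by mass. Three wells per formulation are dosed at 125 ng total RNA per 20,000 cells in 100 µL. Third, the target is sequenced in all wells at two weeks, and survival is noted. Insertions and deletions appear slowly in neurons and have not levelled off by the fourth day, so early sampling understates the outcome. Fourth, the leader is tested again with fresh particles and a new batch of cells.

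Some of this can be adopted directly. Judging by editing at matched dose and time is valid whatever causes the reversal, because it measures the result that is wanted. The stated amounts and the two-week interval are workable for comparing formulations in neurons, although they promise no particular level of editing at SNCA.

The identity of the winner cannot be taken on trust. Brightness does not guarantee it, and there is no rule that dimmer particles do better. The comparison could be omitted only if these five had already been compared with equivalent editing cargo in this cell type. With only fluorescence in prospect, the laboratory should run the comparison and commit to the best confirmed editor that gives acceptable survival.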